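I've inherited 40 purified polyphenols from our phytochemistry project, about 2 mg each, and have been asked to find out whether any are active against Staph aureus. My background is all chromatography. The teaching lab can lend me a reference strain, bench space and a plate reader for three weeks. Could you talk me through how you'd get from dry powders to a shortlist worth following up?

I'd screen everything in twofold dilutions from 512 to 8 µg/mL, then confirm the minimum inhibitory concentration (MIC) of each hit. Spend the first few days learning aseptic technique and practising with vancomycin, since S. aureus needs biosafety level 2 handling.

1. Dissolve each compound in DMSO at 25.6 mg/mL (about 80 µL), and freeze aliquots in the dark.
2. Suspend fresh overnight colonies in saline to 0.5 McFarland turbidity, then dilute 1:100 in cation-adjusted Mueller-Hinton broth.
3. Make the dilutions in DMSO, then dilute each 1:25 in broth. In sterile 96-well plates, mix 50 µL with 50 µL of bacteria, in duplicate.
4. Include 2% DMSO growth controls, sterile broth, vancomycin (expect an MIC around 0.5 to 2 µg/mL) and cell-free blanks at every concentration, because polyphenols brown and precipitate.
5. Incubate for 18 to 20 hours at 35 °C in a humid box. Read at 600 nm, subtract blanks, and call 50% inhibition at any concentration a hit. Some flavonols, such as kaempferol, can inhibit in a narrow window yet allow growth above it. This varies between labs and strains, so check any reversal by repeating it with hourly readings.
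6. In week two, test hits in twofold dilutions from 512 to 1 µg/mL. The MIC is the lowest concentration without visible growth, but report any growth above it too. If colour obscures it, spot wells onto agar to compare survivors.
7. Use week three to repeat with fresh cultures and check purity by HPLC.

Shortlist reproducible MICs of 64 µg/mL or less, favouring those at 16 or below. Skip disc diffusion, as many polyphenols diffuse poorly.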